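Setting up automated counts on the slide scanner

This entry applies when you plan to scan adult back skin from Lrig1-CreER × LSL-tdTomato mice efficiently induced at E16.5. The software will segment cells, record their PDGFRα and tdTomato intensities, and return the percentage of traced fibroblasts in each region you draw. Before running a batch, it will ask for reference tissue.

Most users would select reticular dermis as the blank, but this trace labels it, along with sheath and occasional Sca1+ cells in the fat.

1. Scan about three never-induced mice matched for genotype, age and hair cycle stage, because they show the true background.
2. Outline every compartment, separating the sheath so its label cannot inflate reticular counts.
3. Export tdTomato+ PDGFRα+ cells divided by all PDGFRα+ cells per region and mouse, so regions are comparable.
4. Subtract each region's never-induced value, and report that excess as induced label.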